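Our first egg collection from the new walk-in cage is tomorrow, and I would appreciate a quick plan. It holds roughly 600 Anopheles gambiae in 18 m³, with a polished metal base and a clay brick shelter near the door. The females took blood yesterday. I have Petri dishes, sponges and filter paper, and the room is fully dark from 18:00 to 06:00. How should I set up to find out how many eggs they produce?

Keep a dim lamp pointed at the dish all night. In complete darkness, females in a cage like yours often lay on the metal, probably because it resembles water, and your count would come out low.

Before dusk, put a 16 cm dish of soaked sponge topped with filter paper beside the shelter. Use the faintest cool lamp that picks it out, limit spill, and make sure the room timer cannot cut its power. Let the room lights cycle normally. This advice comes from limited practical experience, so inspect the floor for eggs in the morning.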